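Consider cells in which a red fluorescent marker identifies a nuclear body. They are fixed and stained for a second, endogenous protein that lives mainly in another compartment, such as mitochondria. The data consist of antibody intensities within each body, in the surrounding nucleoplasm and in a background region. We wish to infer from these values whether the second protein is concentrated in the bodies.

Background-subtracted specific staining is approximately concentration multiplied by detection efficiency. Dividing body signal by nucleoplasmic signal gives

A = C × D,

where C is true enrichment and D is relative detection efficiency inside the body. A flat image can therefore mean either no enrichment or enrichment cancelled by poor detection.

D depends on penetration and epitope exposure. Mitochondrial staining probes neither inside the body, and staining the marker's tag probes only penetration.

Finding D requires an independent measure of C. Express a GFP-tagged target, preserving its epitopes and deleting any mitochondrial targeting sequence so that it can reach the nucleus. Stain with the identical antibody and protocol in far-red, confirming recognition of diffuse fusion. At marked bodies, the corresponding GFP ratio G approximates C wherever fusion dominates, so D ≈ A/G.

High G with flat A exposes a blind assay. Agreement at high G makes an endogenous negative interpretable. Bodies lacking fusion provide no test, and bodies containing it prove no native recruitment. Evidence for low D is sparse and qualitative, so check each antibody.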